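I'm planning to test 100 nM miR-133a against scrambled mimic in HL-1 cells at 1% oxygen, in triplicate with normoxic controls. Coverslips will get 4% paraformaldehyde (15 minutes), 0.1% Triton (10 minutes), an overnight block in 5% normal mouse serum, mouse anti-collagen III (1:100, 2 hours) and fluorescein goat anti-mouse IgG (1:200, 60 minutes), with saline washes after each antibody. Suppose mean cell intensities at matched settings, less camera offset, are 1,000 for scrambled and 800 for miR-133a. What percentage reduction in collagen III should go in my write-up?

I wouldn't report a percentage reduction in collagen III from this protocol. The arithmetic gives 20%, but that is a drop in total fluorescence, and much of that fluorescence may have nothing to do with collagen.

My first thought is whether the secondary could stick where there is no primary. Ordinarily that gives a modest background, but look at the block. Normal mouse serum is full of mouse IgG, and at 5% you would be applying very roughly 0.1 to 0.5 mg/mL overnight, far more than the likely concentration of your primary. Some will stay on the permeabilised cells and the coverslip coating despite the washes. Your goat anti-mouse IgG will then bind it, just as it binds the collagen antibody.

Would that cancel, since both groups get the same block? No, because it adds to both readings and stays in the denominator. If the background were 500 in each, the specific signals would be 500 and 300, a 40% reduction. If it were 750, the reduction would be 80%. I can't even assume it is equal, since a mimic that changes cell size or protein content could change how much IgG is retained, and so produce the whole difference. Subtracting camera offset removes none of this, and the normoxic coverslips will have the same problem.

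Since you are still planning, the fix is easy. Block with 5% normal goat serum, matching the host of the secondary, and include no-primary coverslips for each condition, ideally with an isotype control too. Check that these are dim, subtract each condition's background, and calculate 100 × (1 − miR-133a/scrambled) for each independent experiment. The mean and spread of those values can go in your write-up as the reduction in collagen III immunostaining.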